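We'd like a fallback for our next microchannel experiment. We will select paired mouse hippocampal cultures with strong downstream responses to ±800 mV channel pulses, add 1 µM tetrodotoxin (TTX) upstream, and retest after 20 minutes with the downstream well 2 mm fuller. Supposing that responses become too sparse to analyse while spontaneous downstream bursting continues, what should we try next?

Poor axon growth would be the common guess, but selecting for strong baseline responses rules it out.

Consider what your treatment shares with your stimulus: one blocks the very process that the other must trigger, a short distance away. Inhibitors don't always respect intended boundaries, and when they cross one, a working pathway can look absent.

For you, that process is spike generation in the channel axons. Upstream TTX can cut evoked responses roughly tenfold despite opposing flow, probably by reaching those axons. Downstream bursting doesn't depend on them, so it carries on, and you could end up discarding well-connected devices.

Try synaptic blockade in place of TTX, preferably from the outset. On an untreated device, record the baseline and give the upstream well CPP plus CNQX, 50 µM of each. These suppress network bursts without stopping conduction. Keep your pulse amplitude, fluid levels and waiting time, and check that evoked activity disappears upstream but survives downstream.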